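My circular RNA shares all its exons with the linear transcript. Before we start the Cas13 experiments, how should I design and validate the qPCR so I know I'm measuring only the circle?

Use divergent primers that amplify across the back-splice junction, the only sequence unique to the circle.

1. Join the end of the last circularised exon to the start of the first in silico, and design a 100 to 150 bp amplicon across it.
2. Reverse transcribe DNase-treated RNA with random hexamers, since circles lack poly(A) tails.
3. Confirm one melt peak, 90 to 110% efficiency and clean no-RT and genomic DNA controls, then Sanger sequence the product.
4. Compare RNase R and mock treatment using equal starting RNA. The circle should largely survive while linear RNA drops, which argues against template-switching artefacts. If that's ambiguous, run a northern blot.

Measure knockdown without RNase R, and check that the linear transcript is spared using oligo(dT) cDNA from poly(A)-selected RNA, since ordinary exon primers detect both forms.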